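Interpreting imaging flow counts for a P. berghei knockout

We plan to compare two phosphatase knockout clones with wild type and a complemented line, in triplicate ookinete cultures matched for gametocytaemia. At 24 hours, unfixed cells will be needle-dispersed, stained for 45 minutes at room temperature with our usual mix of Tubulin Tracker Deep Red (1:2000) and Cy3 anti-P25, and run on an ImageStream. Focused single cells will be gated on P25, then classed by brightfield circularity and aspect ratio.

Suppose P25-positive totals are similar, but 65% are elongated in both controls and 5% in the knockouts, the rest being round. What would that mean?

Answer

Start with whether the handling could manufacture that difference. Tubulin Tracker Deep Red is a taxane conjugate, so it can perturb live microtubules. Here, though, it arrives after elongation should have finished, for only 45 minutes, and a stabiliser is unlikely to collapse finished ookinetes into spheres. Your controls keep their shape in the same mix.

Needle dispersal and the single-cell gate could lose ookinetes, which tend to clump. However, selectively losing enough to turn 65% into 5% should noticeably reduce the P25-positive total, and yours is similar. An unrelated mutation is also a poor explanation when two clones agree and complementation restores elongation. I would accept the phenotype as real and caused by the deletion.

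What remains is the identity of the round cells. It is tempting to call them arrested zygotes, but P25 appears on activated females whether or not they have been fertilised. An unfertilised macrogamete and a zygote that never grew a protrusion are both round and P25-positive, so circularity and aspect ratio cannot separate them. Matching gametocytaemia does not help, because it says nothing about whether males release functional gametes. A knockout with sterile males could give exactly your numbers, as could one with defective fusion or a block just after fertilisation. Tubulin staining might reveal an apical bud in some cells, but its absence would leave the question open.

My reading would therefore be that females activate in roughly normal numbers and the phosphatase is needed for efficient ookinete formation by 24 hours, with the affected step unresolved. I am confident of that much, whereas calling it an elongation defect risks blaming the wrong stage entirely.

The one addition I would make is Hoechst in the staining mix, with activated, unfertilised females as the haploid reference. Round cells remaining at that level would point to failed fertilisation, while roughly two to four times as much DNA would place the block after it.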